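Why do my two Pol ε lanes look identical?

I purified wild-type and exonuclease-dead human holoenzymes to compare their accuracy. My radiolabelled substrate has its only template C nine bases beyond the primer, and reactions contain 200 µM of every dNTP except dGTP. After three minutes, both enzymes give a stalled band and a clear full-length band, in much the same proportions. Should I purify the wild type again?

Keep your prep for now. Healthy human Pol ε can bypass C as often as the dead-exonuclease version in that mix. It usually inserts A, which may evade editing, although the mechanism is unsettled.

The most useful change is the template base. Make it a unique A, G or T and drop the matching dNTP. Stay at 200 µM for the rest, because at 5–35 µM the enzymes can become indistinguishable everywhere. Use activity-matched proteins with substrate in several-hundredfold excess, and quench at minutes one through four at 37 °C. Divide full-length signal by full-length plus stalled signal and multiply by 100. Average across times provided the ratio is stable, products increase and primer is plentiful.

To check the prep directly, give it a mismatched primer with no dNTPs and look for excision. Fresh nucleotide and oligo lots will help address contamination.

Not every lab sees the same base dependence, so run your C substrate beside the new ones. Separation on those, together with good excision, would argue that your protein is fine.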